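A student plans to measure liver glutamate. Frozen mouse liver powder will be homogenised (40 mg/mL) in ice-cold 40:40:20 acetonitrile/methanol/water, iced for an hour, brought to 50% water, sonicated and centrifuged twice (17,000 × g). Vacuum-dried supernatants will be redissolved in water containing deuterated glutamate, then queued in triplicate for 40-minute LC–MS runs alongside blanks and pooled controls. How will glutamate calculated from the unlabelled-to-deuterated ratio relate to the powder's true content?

The calculated glutamate will probably overestimate the true content, with an error that grows as samples wait in the queue. Its size cannot be predicted without a test.

The ratio works only if analyte and standard remain chemically unchanged after mixing, which raises the question of whether any enzymes reach the vial. Solvent precipitation is incomplete, and raising the water content to 50% lets more protein stay in the supernatant, where centrifugation will not remove it. Some can survive drying and regain activity in water. Liver is very rich in aminotransferases, and 40-minute runs leave many hours for even a small surviving fraction to act, including in a chilled autosampler.

Aminotransferases exchange glutamate's alpha hydrogen with water. A standard labelled there, such as the usual D5-glutamate, becomes D4 and disappears from its measured channel, while unlabelled glutamate keeps its mass. The ratio therefore rises even without net glutamate production. Any breakdown of the abundant glutathione could add unlabelled glutamate too. Extraction losses push the other way, since the standard is added too late to correct them.

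Blanks contain no liver enzymes and will look normal, while pooled controls will share the fault. The student should remove residual protein before drying, for example with a 3 kDa filter, and add the standard at extraction. Reinjecting filtered and unfiltered extracts over the queue's duration, watching for falling D5 and rising D4, will show whether this has worked.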